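An immunologist would naturally assume that if nitric oxide restrains T cells, blocking its production will release them. In cultures containing certain adjuvants, it scarcely does. The adjuvants also induce prostaglandin E2, which maintains the suppression, and the contribution of nitric oxide emerges only when both are inhibited.

Similarly, one expects an impaired mouse to drop early from an inverted grid. It may stay on as long as its healthy littermates, probably by using its tail and hooked hind paws. In each case, something unmeasured holds the result steady and makes a real loss appear small.

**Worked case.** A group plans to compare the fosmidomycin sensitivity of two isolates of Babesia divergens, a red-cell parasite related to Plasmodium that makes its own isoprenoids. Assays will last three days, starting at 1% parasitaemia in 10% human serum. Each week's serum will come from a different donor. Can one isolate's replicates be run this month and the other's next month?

The drug closes one source of isoprenoids while serum may hold another open, much as prostaglandin stands in for nitric oxide. Changing donors would then resemble testing each mouse on a different grid. The isolate given richer serum would seem less sensitive, and the difference would be wrongly attributed to the parasite.

This needs checking in Babesia, but in Plasmodium falciparum even 10% plasma furnishes enough salvageable lipid, probably geranylgeraniol, to blunt fosmidomycin. Delipidation reduces that IC50 to about a third. The group should therefore run both isolates together in whole and delipidated portions of every donor's serum, dialysing out solvent and restoring fatty acids and cholesterol. For each donor and isolate, divide the whole-serum IC50 by the delipidated IC50, and average the logarithms. Protection should give ratios above one. Neither the delipidated arm nor lipid-rich albumin medium should enter the analysis as zero salvage.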